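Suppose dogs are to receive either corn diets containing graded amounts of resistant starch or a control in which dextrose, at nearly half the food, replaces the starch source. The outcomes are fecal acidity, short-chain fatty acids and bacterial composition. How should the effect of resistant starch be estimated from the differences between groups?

Pilot the control first, checking stools, intake and weight. The reason follows from what a contrast contains:

Observed difference = resistant starch effect + other dietary effects + illness effect.

This much dextrose gives Beagles diarrhea, which presumably accounts for their high pH, depleted fatty acids and shifted microbiota. Subtraction cannot separate the terms, but between tolerated diets the last disappears. Across corn diets, quadrupling assayed resistant starch barely changes total fatty acids or microbiota; labs disagree, so measure this yourself. Should the control fail, try pregelatinized starch and pilot again. Estimate the effect from tolerated diets alone.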